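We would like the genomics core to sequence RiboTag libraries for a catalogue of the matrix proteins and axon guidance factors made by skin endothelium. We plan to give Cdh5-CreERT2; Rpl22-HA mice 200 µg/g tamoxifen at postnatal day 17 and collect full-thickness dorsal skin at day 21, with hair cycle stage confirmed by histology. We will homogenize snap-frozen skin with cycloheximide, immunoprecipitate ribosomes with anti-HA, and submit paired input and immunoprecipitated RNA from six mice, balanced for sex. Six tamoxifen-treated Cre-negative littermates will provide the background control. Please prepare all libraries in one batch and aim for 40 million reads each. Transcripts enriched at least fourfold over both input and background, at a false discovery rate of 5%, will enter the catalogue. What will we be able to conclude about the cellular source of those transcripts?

The immunoprecipitation will recover ribosomes from whichever cells had an active Cdh5 driver around day 17, so I need to ask which cells in full-thickness skin fit that description. Blood and lymphatic endothelium both do, and this design pools them.

Blood cells are my first worry, because constitutive Cdh5-Cre labels them through their embryonic origin in endothelium. Induction at day 17 comes long after that transition, so I expect little contribution. Abundant keratinocyte or fibroblast RNA could stick to the beads, but requiring enrichment over both input and Cre-negative pulldowns deals with that well. Snap freezing avoids dissociation artifacts, and histology and a single library batch cover hair cycle and processing differences.

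What those controls cannot remove is a second cell type that really carries the tag. Full-thickness skin contains nerve bundles wrapped in perineurium, a barrier of flattened, tightly joined cells that can express VE-cadherin without being endothelial. I think it likely that this tamoxifen dose will recombine some of them. Their transcripts would be absent from the Cre-negative pulldown and enriched over input, just as endothelial transcripts are. Their rarity offers little protection, since a transcript confined to a rare tagged population is also scarce in the input. Six mice would simply make that enrichment reproducible.

This matters especially for your catalogue. Perineurial cells build basement membrane and sit around axons, so matrix proteins and guidance factors are among the things I would most expect them to contribute. Strong enrichment of Pecam1 would show that you captured endothelium without showing that you captured nothing else. I am unsure how large the contribution will be, but confident that these libraries alone cannot assign each transcript to its source.

I would sequence as planned and describe the result as transcripts enriched on ribosomes of Cdh5-CreERT2-labeled skin cells, including blood and lymphatic endothelium and probably perineurium. Before calling any of it endothelial, I would stain sections from these mice for HA with CD31 and a nerve marker, looking for tagged, CD31-negative sheaths, and localize the key candidates by in situ hybridization.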